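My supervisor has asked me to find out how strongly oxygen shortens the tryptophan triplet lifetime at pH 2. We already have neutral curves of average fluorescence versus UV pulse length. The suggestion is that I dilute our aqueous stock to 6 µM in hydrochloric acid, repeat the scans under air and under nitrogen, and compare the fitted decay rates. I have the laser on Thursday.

The diluent needs changing first. Acid alone would leave me with a fluorescence increase at around 0.5–10 µs, most likely from sluggish protonation changes driven by the light. It overlaps the triplet signal, and I can't count on it cancelling between gases because the triplet kinetics differ.

I'll include 40 mM HEPES in both samples and titrate to pH 2 before topping up. Tris at 40 mM is an alternative, though its support comes from lower irradiances. Neither is a normal choice at this pH, but both seem to speed proton transfer enough to suppress the increase.

Thursday will start with a 0–40 mM series under the brightest illumination I intend to use. Once the upturn is gone and further buffer changes nothing, I'll scan both gases at several irradiances and 1% duty cycle. Then I'll fit jointly for the triplet, radical and slower dark state, using the fluorescence lifetime in acid. Subtracting the triplet build-up rate from its relaxation rate gives the decay rate I need for each gas.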